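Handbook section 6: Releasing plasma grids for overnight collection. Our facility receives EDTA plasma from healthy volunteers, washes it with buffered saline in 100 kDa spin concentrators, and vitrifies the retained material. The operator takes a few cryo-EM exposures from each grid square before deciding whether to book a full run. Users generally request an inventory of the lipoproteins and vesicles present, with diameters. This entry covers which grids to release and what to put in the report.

1. Screen with aligned movies at about 0.55 nm pixels, −5 µm defocus and 32 electrons/Å², so that bilayers distinguish vesicles from lipoproteins.
2. Accept a grainy background. Washing leaves antibodies, fibrinogen and some albumin above the filter, and they overlap in projection.
3. Release grids with thin vitreous ice and discernible VLDL, meaning filled 30–80 nm spheres lacking a bilayer. These are large enough to stand out.
4. Never fail a grid for lacking distinct LDL. Although abundant, it is obscured by the protein. Record 18–25 nm objects as putative, and warn users that measured sizes skew large.
5. Note any vesicles, typically near 50 nm, but do not require them, because they appear only occasionally.
6. Offer 35 nm size exclusion for cleaner VLDL and vesicle images. It removes LDL along with the background, so refer LDL sizing to NMR or a pilot density isolation.
7. Claim no LDL detection rate, since the evidence is only qualitative. To check masking, compare purified LDL in buffer with an equal spike into retentate.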